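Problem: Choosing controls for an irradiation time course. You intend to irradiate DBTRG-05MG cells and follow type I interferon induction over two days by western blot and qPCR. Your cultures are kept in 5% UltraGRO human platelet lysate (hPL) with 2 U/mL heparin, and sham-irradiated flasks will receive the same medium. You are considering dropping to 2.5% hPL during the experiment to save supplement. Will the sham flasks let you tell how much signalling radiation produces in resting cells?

Diagnosis: They will not, because this medium activates the pathway you want to measure. Within two days, phospho-STAT1, phospho-STAT2 and phospho-IRF3 are visibly higher on a blot than in 10% fetal bovine serum (FBS). At 5% hPL, IFN-α, IFN-β and MxA mRNA also increase, and at 2.5% the phosphorylation is still elevated. The chief suspect is an interferon response to the lysate, with heparin and the lack of FBS as possible contributors.

Why matching falls short: Expressing irradiated flasks relative to shams removes the elevated starting point from view. The radiation response could look smaller against that background, or it could be exaggerated in primed cells, so you cannot correct for it by calculation.

Solution: Use 10% FBS with neither hPL nor heparin in every flask. Its baseline is lower than that of either hPL concentration. Obtain cells that have never been in hPL if you can, and use them directly.

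To use your present stock, check it first.

1. Set up unirradiated cultures in the current medium, in 10% FBS, and in 10% FBS with 2 U/mL heparin, which shows whether heparin alone has an effect.
2. Add a reference culture in FBS that has never been exposed to hPL. A simple medium change may leave your own cells activated for a while.
3. Include interferon-treated cultures, so that you can distinguish a quiet pathway from an unresponsive one.
4. Sample in triplicate at 24 and 48 hours. Blot phospho-STAT1 and measure IFN-β and MxA mRNA.
5. Express each result relative to the reference culture.
6. If the baseline is high, passage in FBS and check again. Two or three passages is only a first estimate of what is needed.

Irradiate in FBS once your stock reads as low as the reference. If it stays high, replace it with never-exposed cells.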